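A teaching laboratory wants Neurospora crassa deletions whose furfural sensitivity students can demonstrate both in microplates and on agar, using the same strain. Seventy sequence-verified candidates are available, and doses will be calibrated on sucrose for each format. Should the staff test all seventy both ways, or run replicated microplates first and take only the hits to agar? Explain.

Model answer: Mislabelled stocks are a common concern, but these have been verified by sequencing. The notable feature is that one test would eliminate candidates before the other sees them. This loses wanted cases whenever something can fail the first test and still qualify. In a gene hunt it matters, because a deletion can be furfural-sensitive on agar and inexplicably normal in liquid.

Such strains may well be among the seventy, but they would be useless for a class that needs sensitivity in both formats. Finding them couldn't change the selection.

The staff should take the second, cheaper route. They should run triplicate microplates at a moderate and a strong dose beside wild type, drop the negatives, and confirm only the hits on agar.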